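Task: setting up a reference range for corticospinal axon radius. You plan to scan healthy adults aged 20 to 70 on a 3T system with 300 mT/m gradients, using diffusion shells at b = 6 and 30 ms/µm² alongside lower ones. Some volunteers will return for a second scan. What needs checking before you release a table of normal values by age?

Problem: Rescanning cannot reveal model error. In the healthy adult corticospinal tract, the spherical-mean radius typically exceeds the spherical-variance radius by about 10%, although each repeats within about 5%. The single-cylinder model says they should match.

Check: Calculate both. Fit order-six spherical harmonics with a Rician noise model, and average the zeroth- and second-order coefficient norms within coherent segments, excluding crossings. Estimate parallel diffusivity from b ≤ 6 ms/µm², obtain both closed-form radii with D₀ = 2.5 µm²/ms, and compare them using paired tests and Lin's concordance.

If they differ: Process synthetic cylinders with your protocol and noise, then recompute the real radii with parallel diffusivities of 2.0–2.6 µm²/ms. Improve the acquisition or fit if you miss the known radius or the gap closes. Otherwise, the model is probably responsible.

Tempting shortcut: Keeping only spherical variance is unsafe. It suppresses somas in simulations, but simulated astrocytes and oligodendrocytes enlarge both estimates.

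Resolution: If the difference survives, publish two reference columns headed "effective MR radius", with no cause assigned.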